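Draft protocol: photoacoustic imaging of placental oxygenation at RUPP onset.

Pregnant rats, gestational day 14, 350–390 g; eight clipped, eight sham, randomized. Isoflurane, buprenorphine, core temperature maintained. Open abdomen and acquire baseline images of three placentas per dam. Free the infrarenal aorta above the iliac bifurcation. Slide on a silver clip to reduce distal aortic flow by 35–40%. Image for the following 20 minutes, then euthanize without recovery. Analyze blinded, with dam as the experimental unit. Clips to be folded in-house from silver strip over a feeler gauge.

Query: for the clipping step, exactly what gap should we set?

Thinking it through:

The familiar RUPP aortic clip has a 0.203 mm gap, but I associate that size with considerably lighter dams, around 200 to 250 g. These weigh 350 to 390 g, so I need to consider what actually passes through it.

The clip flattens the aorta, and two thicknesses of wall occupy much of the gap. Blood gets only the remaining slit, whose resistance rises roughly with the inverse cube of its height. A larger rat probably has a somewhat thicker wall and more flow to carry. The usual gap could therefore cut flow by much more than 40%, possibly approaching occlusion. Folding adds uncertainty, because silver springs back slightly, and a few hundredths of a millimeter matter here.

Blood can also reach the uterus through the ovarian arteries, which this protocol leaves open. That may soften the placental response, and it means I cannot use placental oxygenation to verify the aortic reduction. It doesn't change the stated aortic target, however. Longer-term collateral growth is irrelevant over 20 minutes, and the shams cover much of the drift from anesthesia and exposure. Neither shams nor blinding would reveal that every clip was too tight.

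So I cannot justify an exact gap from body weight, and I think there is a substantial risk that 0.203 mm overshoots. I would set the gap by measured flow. Where should the trial sizes be centered? Geometry says wider, but the amount comes only from experimental measurement, and the evidence is limited. In dams this size, even 0.23 mm cuts distal aortic flow by about 85% on placement. The customary gap suits replication of conventional RUPP, but an immediate 35 to 40% fall needs roughly 0.43 mm.

So set 0.43 mm (0.017 inch) as the starting gap, and fold 0.38 and 0.48 mm clips too, checking each for springback. In two or three matched pilot dams under steady anesthesia, place a transit-time probe distal to the clip site. Record for ten minutes before clipping and five minutes afterward.

If 60 to 65% of baseline flow remains, adopt that gap. If less remains, go wider, and if more remains, go narrower, in small steps because the response is steep. Use the size that passes this check for the eight study dams.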